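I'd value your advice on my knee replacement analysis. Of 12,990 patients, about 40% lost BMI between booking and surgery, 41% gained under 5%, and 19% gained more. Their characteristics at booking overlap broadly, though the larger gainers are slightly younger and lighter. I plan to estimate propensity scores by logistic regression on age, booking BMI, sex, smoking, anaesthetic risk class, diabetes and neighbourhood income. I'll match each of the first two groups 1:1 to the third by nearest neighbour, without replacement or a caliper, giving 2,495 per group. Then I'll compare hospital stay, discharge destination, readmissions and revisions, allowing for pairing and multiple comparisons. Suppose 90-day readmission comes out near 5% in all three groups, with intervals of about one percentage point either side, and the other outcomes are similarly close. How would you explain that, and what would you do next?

My first question is whether matching without a caliper could force poor pairs and conceal a difference. That happens when overlap is weak or suitable candidates run out. Here each pool holds roughly 5,200–5,300 patients for 2,495 places, overlap is broad, and the age and weight differences are slight. The last few matches may be imperfect, but hiding even a one-point difference on a 5% risk would take a substantial imbalance in strong predictors. I think that is unlikely, and standardised differences below about 0.1 would confirm adequate balance.

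I also wonder how different the exposures really are. At a BMI of 33, a 5% change is about 1.7 units, or roughly 4–5 kg, and many patients will have changed less. The loss group mixes trivial fluctuations, deliberate dieting and perhaps illness. That could dilute a benefit of large intentional loss, but it doesn't invalidate the comparison of the changes patients ordinarily experience. Since risk rises fairly gently over a couple of BMI units, I would expect little difference anyway.

So I'd take the result at face value: among patients who reach surgery and resemble the larger gainers, ordinary preoperative BMI change has little association with these outcomes. Intervals of one point around each rate imply roughly 1.2–1.4 points either side of a between-group difference. That argues against a large effect on readmission while leaving room for a small one, and rarer revisions will be less precisely compared in relative terms.

Next I'd confirm balance and report the paired risk differences with their intervals. I'd then model BMI change continuously in all 12,990 patients, adjusting for booking BMI and waiting time, and look specifically at losses above 5–10%. A caliper rerun is a cheap check that I'd expect to agree. Whether substantial deliberate weight loss helps would need a separate study.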